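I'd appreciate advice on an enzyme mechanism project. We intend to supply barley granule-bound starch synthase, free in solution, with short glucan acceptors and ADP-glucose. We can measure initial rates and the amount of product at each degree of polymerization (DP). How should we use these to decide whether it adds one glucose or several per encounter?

Long products arise when chains either stay bound or return for further additions, so length alone cannot decide. Your enzyme also changes as chains grow: apparent single additions through DP6 give way to DP7 accumulation, nearly tripled activity at DP8, and a long tail.

Track maltotriose until products exceed DP7. At equal glucose incorporation, compare them with a release-only simulation using rates measured at each available length. Finally, sample DP8 at several low conversions, correct for initial impurities, and extrapolate the share of products beyond DP9 to zero conversion. Favor several additions per encounter only if that share stays clearly above zero.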